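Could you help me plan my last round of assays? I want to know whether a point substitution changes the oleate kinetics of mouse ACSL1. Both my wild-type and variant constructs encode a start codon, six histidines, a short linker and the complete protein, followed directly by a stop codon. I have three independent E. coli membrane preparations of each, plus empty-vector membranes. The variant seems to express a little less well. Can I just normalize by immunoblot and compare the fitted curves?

Yes, you can. I would hesitate if either protein had residues appended to its C-terminus. In ACSL6, that can cost around 90% of the activity per enzyme relative to N-terminal tagging, and ACSL1 may suffer too. Your reading frames stop at the native end, so keep your constructs and proceed.

1. Blot all preparations with one anti-ACSL1 antibody, adding together the bands near 70 and 140 kDa. This accounts for the difference in expression.
2. Hold Triton X-100 around 0.1 mM and choose an ATP concentration by titrating between 1 and 20 mM.
3. Run the oleate series side by side, consuming less than a fifth of the substrate.
4. Subtract the empty-vector rates and divide by the amount of ACSL1.
5. Fit Vmax and Km for each preparation, then compare variant with wild type across the replicates.

That answers your question about the substitution. Reports on tag effects are inconsistent, so if you later apply the absolute numbers to tissue, check them against untagged ACSL1 first.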